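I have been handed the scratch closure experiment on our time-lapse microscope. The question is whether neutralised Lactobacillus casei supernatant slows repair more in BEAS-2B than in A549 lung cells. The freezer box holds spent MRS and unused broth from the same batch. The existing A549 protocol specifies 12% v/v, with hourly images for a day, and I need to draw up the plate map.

Before copying that 12%, I need to know what the broth does by itself. Around 3% MRS can halve BEAS-2B's MTT signal in this time, though a tolerant line such as H69 takes tenfold more. An A549 dose therefore tells me little about BEAS-2B.

Could I just divide by a 12% broth control? If those cells are dying, neither scratch will close, and the ratio will say nothing useful about the bacteria.

My first plate will be a pilot, especially as the evidence is narrow and concerns MTT rather than migration. Both lines get pH-matched MRS at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%, plus untreated wells and 12% for reference. I will use the confluence, serum level and duration of the real experiment.

For each line, I will find the highest dose keeping viability near 90% of untreated, and check that closure looks normal too. The lower of those two limits governs both lines. At or below it, I can compare closure in supernatant relative to matched broth.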